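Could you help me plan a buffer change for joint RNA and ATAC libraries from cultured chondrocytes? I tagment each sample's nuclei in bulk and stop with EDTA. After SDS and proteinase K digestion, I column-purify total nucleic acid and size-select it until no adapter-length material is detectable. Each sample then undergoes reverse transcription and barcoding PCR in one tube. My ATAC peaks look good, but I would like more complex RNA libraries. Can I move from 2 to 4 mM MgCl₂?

The usual first move is to try both concentrations side by side, and that is the right move for your samples.

More magnesium causes trouble when nuclei enter RT-PCR after only an EDTA stop and washes. Surviving Tn5 apparently becomes active again and cuts freshly released DNA, while spare adapters prime unwanted products. The fraction of ATAC reads in peaks then falls, which is why those reactions benefit from decoy DNA and an adapter-blocking oligonucleotide. Your digestion and column eliminate the transposase, and your size selection removes the free adapters. You can go ahead without either additive.

1. Prepare one batch of nucleic acid with your complete cleanup, and divide it into equal aliquots. This keeps differences between cultures out of the comparison.

2. Set up replicate reactions at 2 and 4 mM final MgCl₂. Include 3 mM if you have enough material.

3. Leave enzymes, primers and nucleotides unchanged. Nucleotides bind magnesium, so altering them would confuse the titration.

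4. Use the same reverse transcription program for every tube. If you have no established setting, 42°C for 90 minutes is a reasonable start.

5. Fill the gaps left by tagmentation before the first denaturation, as you normally would, and run the barcoding PCR with a common cycle number.

6. Sequence the libraries together, separate RNA from ATAC reads by their identifying constant sequences, and subsample each modality to a common depth across conditions.

7. Compare unique RNA molecules and detected genes. Review your routine ATAC measures too, including library complexity, fragment sizes and reads in peaks, because magnesium can affect the specificity of any PCR.

8. Adopt the concentration that gives the richest RNA libraries while passing those routine checks. If that is 4 mM, use it for all the samples you intend to compare, and keep the rest of your protocol as it stands.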